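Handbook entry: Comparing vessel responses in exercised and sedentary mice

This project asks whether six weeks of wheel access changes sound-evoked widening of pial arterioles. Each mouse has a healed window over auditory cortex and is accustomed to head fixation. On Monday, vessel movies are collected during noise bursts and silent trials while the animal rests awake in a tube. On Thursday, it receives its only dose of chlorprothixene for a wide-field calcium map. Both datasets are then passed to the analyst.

Chlorprothixene matters when it is present during vessel imaging, because it can almost eliminate dilation while sparing wide-field calcium signals. Sessions that require anaesthesia then call for about 1% isoflurane without it. Here the vessels are filmed awake, three days before the dose, so analyse them normally.

1. Register Thursday's map to Monday's images using surface vessels, so that you select arterioles in responsive cortex.
2. Choose similar vessel sizes in both groups, because calibre can affect the response.
3. Discard trials with movement by one fixed rule, since motion distorts width measurements.
4. Average the remaining trials to reduce noise, then compute 100 × (peak diameter − baseline diameter) / baseline diameter.
5. Record baseline diameter, onset time and peak time, because a percentage can hide changes in these.
6. Verify that sedentary controls dilate clearly beyond silent-trial fluctuations. Reports on drug effects are sparse and inconsistent, so make this check under any protocol.
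7. Compare groups using one mean per mouse, since vessels within an animal are not independent. No repeat session is needed.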